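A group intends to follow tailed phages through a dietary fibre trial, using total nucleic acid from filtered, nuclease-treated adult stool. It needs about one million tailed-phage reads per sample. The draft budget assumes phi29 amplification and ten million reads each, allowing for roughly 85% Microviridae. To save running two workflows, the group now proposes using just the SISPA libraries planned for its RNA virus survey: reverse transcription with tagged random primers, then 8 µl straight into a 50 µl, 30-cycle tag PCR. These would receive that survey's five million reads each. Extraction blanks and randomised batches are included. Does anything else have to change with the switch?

Phi29 does more than amplify DNA: it strongly favours small single-stranded circles, which helps explain the allowance for 85% Microviridae. Dropping it removes that preference, so I cannot simply carry over the remaining 15% and predict 750,000 reads. The question becomes whether tailed phages can supply 20% of the new libraries.

Filtration and nuclease treatment should leave most encapsidated genomes intact, and total nucleic acid extraction retains DNA, so the phages should reach the reaction. But reverse transcription, besides copying RNA, determines which molecules acquire a tag. Reverse transcriptase can copy single-stranded DNA, yet tailed-phage genomes are double-stranded, and the usual primer-annealing treatment near 65°C will leave them mostly paired. RNA and single-stranded DNA, including Microviridae, get the first opportunity.

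The PCR finally melts those genomes, but the tag primer only amplifies molecules with tag sequence at both ends. The unpurified 8 µl also carries tagged random primers into the reaction, and these can prime on melted DNA. With no separate second-strand step, that is presumably how the cDNA gains its second tag. Some tailed-phage DNA will enter by the same route, but it needs two such events at annealing temperatures unfavourable to short random sequences, while cDNA needs only one. Cleaning up the reaction would remove even this route.

Thirty cycles will then amplify whatever got in early. I therefore see a substantial risk that tailed-phage yield is low and depends on competing RNA. Stool can be rich in dietary plant viruses, so that competition could even change with the intervention. Blanks and randomised batches cannot correct it.

I would keep one workflow, but add two rounds of heat denaturation, tagged random primer annealing and Klenow extension between reverse transcription and PCR, with fresh enzyme after each heating. Before fixing the budget, I would sequence a handful of representative stools this way. If tailed phages consistently exceed 20% of reads, five million will do. If they fall modestly short, increase depth accordingly, and if far short, make separate DNA libraries.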